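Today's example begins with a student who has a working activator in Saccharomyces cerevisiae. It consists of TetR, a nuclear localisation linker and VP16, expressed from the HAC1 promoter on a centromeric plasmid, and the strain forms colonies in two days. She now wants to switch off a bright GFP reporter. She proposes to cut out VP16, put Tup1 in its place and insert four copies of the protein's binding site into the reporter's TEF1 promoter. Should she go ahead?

The usual move is exactly this swap, and its weakness is that a healthy activator does not prove the repressor will be tolerated. The trouble arises with a domain such as Zif268, whose nine-base site appears by accident dozens of times in yeast. Attach Tup1 to that and you may get no pickable colonies, even at moderate expression, probably because essential genes are silenced.

Now look at what her protein binds with. It is TetR, and its operator is 19 bases long. Put that length into 2G/4^L, with a genome size G of twelve million, and you expect about one ten-thousandth of a chance match. TetR–Tup1 is compatible with normal colony growth, so she should make the swap just as she proposed.

She can keep her promoter and plasmid, transform her intended strain and expect to pick in two or three days. She then compares single-cell fluorescence with the operator-bearing reporter lacking repressor, and confirms that 50 µM tetracycline brings the signal back. No redesign is called for.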